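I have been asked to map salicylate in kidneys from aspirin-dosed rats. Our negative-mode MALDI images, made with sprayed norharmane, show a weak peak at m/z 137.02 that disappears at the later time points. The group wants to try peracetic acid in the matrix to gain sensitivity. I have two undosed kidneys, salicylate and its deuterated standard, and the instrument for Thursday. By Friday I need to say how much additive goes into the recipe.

My first thought is 1, 10 and 50 mM, since the matrix is about 60 mM and I would expect trouble only near that level. But the benefit occupies a narrow window around 5 mM, where signal may roughly double. Little happens at 1 mM, and 10 mM is already worse than plain matrix. My series would jump over the gain and convince me that the additive was useless.

Crystallization probably contributes, since good signal goes with fine, uniform crystals and excess additive makes them large and uneven. So I need small steps and a microscope.

1. I will dry equal droplets of 1 mM salicylate onto undosed kidney sections, three per condition. Glass will not do, because crystals form differently there.
2. I will prepare 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM peracetic acid.
3. Each condition gets 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.
4. I will divide each mean droplet intensity at m/z 137.02 by the plain-matrix mean, and compare background at m/z 154.97 and 248.96.
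5. I will examine the coating on the tissue under polarized light. The winner needs fine, even crystals and a gain beyond replicate scatter. Ties go to the lower concentration, because overshooting is costly.
6. On dosed kidney, I will check for delocalization and confirm the 137.02 to 93.03 fragmentation. Unspotted, undosed tissue should be blank. Extra m/z 93.03 in ordinary spectra would suggest degradation.

For quantification, I will then spray deuterated salicylate with the matrix and calibrate the intensity ratio on kidney. I must not pick the concentration by that ratio, because shared enhancement cancels.

The evidence for this window is thin and its exact peak is unknown, so Thursday's sections will decide my answer.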